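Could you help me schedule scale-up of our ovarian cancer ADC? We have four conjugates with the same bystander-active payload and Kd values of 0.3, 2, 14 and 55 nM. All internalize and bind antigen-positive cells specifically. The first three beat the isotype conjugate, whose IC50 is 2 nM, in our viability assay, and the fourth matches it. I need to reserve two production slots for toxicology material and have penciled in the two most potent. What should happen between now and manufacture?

Reserve the slots, but leave them unassigned, because the 55 nM conjugate could still be your lead. Occupancy is roughly C/(C + Kd). At the isotype's IC50, that gives 2/57, or under 4%, ignoring avidity. Your cells die nonspecifically before this antibody can show what it does. In a tumor, looser binding can reduce trapping beside vessels and slow clearance through the target.

Check conjugate quality, then put all four and the isotype into xenografts at equimolar doses with matched drug loading. Reduce the dose in roughly threefold steps until they separate, since a generous dose can make all four look excellent. Allow six to seven weeks for regrowth. Stain satellite tumors for human IgG at 24–72 hours, and sample blood for at least three weeks, as first-week exposure may look identical.

Give the slots to the tolerable candidates with the most lasting control at low dose. Support for moderate binders comes from few antibodies, so this comparison must establish whether yours benefits. Leave time for a payload change if toxicology demands one.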